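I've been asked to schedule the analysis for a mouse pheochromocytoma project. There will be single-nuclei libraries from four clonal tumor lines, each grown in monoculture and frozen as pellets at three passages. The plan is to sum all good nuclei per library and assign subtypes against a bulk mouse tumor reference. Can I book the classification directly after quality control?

Summed nuclei against whole tissue makes me pause, since a recovered mixture needn't have its source's proportions. With tumor pieces, stromal and immune nuclei can tug the sum toward references full of similar cells, probably through uneven sampling and recovery. For those I'd use neoplastic nuclei only and, given the mixed results between labs, verify the choice with matched bulk.

But that tug requires normal cells in the sample. These pellets come from clonal tumor lines grown alone, so there is no stroma, infiltrate or adjacent cortex. Selecting neoplastic nuclei would hand me back the list I started with.

I'll book classification straight after quality control. I'll sum raw counts from every passing nucleus, normalize to the reference, handle platform differences as usual and project the twelve profiles, keeping passages separate as replicates.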